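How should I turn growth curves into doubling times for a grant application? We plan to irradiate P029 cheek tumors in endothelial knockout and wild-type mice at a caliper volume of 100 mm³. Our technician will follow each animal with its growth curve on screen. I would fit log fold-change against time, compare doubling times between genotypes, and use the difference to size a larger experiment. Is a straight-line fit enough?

Each point on those curves comes from a cheek's length and width, which likely include normal tissue and may be swayed by expectation. Under your conditions, 100 mm³ often corresponds to almost no tumor on CT. Calipers nearly always read above CT below about 200 mm³ and below it at larger sizes, registering roughly 60% of the change. That flattens the curves, distorting doubling times and any sample size built on them.

Before fitting anything, shuffle vehicle-injected mice with enrollment-stage mice. Have someone blind to status and earlier values measure each cheek twice, reshuffling between rounds and recording zero if nothing is palpable. For the curves, use cone-beam CT with automated left-right head comparison, which requires anesthesia, one-sided tumors and probably some code adaptation. Avoid dividing by near-zero volumes.

Is imaging certain to give a better genotype comparison? No. Its volumes are repeatable, but its absolute accuracy and any gain in effect estimates remain unconfirmed. Even so, fit imaged volumes, and enroll at a caliper reading of 100 mm³ only if the blinded readings separate reproducibly.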